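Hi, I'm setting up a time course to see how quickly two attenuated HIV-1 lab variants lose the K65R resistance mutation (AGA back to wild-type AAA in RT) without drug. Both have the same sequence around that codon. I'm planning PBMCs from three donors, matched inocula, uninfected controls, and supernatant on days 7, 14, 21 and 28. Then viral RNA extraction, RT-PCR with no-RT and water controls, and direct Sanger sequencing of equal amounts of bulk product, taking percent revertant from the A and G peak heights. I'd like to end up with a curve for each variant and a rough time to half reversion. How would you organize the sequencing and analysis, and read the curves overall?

The measurement rests on one mixed position, the middle base of codon 65, where percent revertant is 100 × A/(A + G). The main concern is that Sanger peak heights depend on the dye and neighbouring sequence, so equal peaks need not mean equal templates. However, both variants share that context, so the same primer and chemistry should distort them alike. Even a 1.5-fold bias would put the apparent midpoint at a true 40% or 60%, shifting the estimated times somewhat while preserving the order of well-separated curves.

A second concern is that scarce RNA from attenuated viruses could give erratic proportions, which equal amounts of PCR product would not reveal. This matters at tens of amplifiable copies, whereas productive cultures normally supply far more. Only weak early samples are likely to need repeat RT-PCR.

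The design gives 24 experimental samples, best sequenced in both directions with the same primers, with the variants together in each run and the two inocula as day zero. Reverse reads use T/(T + C). Average the two directions after checking their agreement, and confirm that the controls are negative. A few known mixtures can refine the absolute percentages, although the comparison does not depend on them. Minor peaks below roughly 10–20% should be treated as unquantifiable.

The plan should deliver the intended curves. Plot each donor separately, interpolate the 50% crossing between the flanking samples, and compare variants within donors before summarizing the median and range. Weekly sampling supports a rough time, with uncrossed curves reported as beyond day 28. A consistently earlier rise means faster loss of K65R from that population, reflecting both the appearance and outgrowth of revertants rather than mutation rate alone.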